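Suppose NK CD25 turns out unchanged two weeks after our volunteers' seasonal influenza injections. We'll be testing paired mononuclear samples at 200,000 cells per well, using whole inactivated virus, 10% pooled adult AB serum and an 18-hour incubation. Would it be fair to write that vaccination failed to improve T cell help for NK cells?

That inference runs backwards from an unchanged effect to an unchanged cause. It breaks down wherever the effect is controlled by something else that the experimenter keeps constant.

In these cultures CD25 depends on IgG and type I interferon, and neutralizing IL-2 makes no detectable difference. Your pool supplies identical anti-influenza IgG at both visits, so CD25, like CD107a, can stay nearly level even when help improves. You might deny a real effect.

Base the claim on IFN-γ, measured in intact and protein G-depleted aliquots of one serum lot and stratified by cytomegalovirus status. Because results differ between labs, check that your IFN-γ signal withstands depletion and drops with anti-IL-2. Assess antibody effects separately for each vaccine, by seeing which way CD107a moves when the same baseline cells receive pre- or post-vaccination plasma.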